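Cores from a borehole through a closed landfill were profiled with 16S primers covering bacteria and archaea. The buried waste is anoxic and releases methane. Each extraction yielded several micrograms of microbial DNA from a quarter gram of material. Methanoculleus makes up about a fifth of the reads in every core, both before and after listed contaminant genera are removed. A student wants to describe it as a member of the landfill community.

1. How do methanogen reads arise in such data? They come from sample DNA or from traces introduced during processing. When sample DNA is scarce, those traces matter, and bacteria-focused lists miss them, so residence claims need blanks sequenced for archaea.

2. Could such traces explain this result? They could not realistically do so. Micrograms of microbial DNA overwhelm reagent background, and Methanoculleus is abundant even before filtering.

3. What should the student write? She should report it as an abundant community member, as planned, with only routine quality checks.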